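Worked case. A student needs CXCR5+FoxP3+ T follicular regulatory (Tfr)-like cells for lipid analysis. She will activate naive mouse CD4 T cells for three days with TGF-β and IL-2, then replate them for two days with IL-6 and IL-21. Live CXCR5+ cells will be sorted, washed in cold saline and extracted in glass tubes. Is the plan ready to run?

The product is defined by two traits, and the plan installs them in turn, assuming that the first will survive the second treatment. Yet a trait recently acquired in culture may still be reversible. A signal chosen to bring on the next trait can erase it, and selecting for that next trait alone will hide the loss.

Here the reversible trait is FoxP3. When culture-induced Tregs receive IL-6 and IL-21, most of the resulting CXCR5+ cells lack it. The student would therefore report a Tfr lipid profile drawn mainly from non-regulatory cells. Tregs sorted from immunised mice tolerate these cytokines alongside TGF-β, but hers have a different history.

The plan needs changing. TGF-β already induces both markers, while the cells' own IL-2 supports FoxP3 and permits CXCR5, so one culture suffices. She should seed 4×10⁴ naive cells in 200 µL complete RPMI per flat-bottom well of a 96-well plate, coated with anti-CD3 and anti-CD28 at 2 µg/mL each. At seeding she should add only TGF-β, anti-IFN-γ and anti-IL-4, titrating from 5 ng/mL for the cytokine and 10 µg/mL for each antibody. IL-2 is neither added nor neutralised. On day 3.5 she can expect roughly 40% or more double-positives, and should confirm FoxP3 in a sorted aliquot by intracellular staining before extracting the rest.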